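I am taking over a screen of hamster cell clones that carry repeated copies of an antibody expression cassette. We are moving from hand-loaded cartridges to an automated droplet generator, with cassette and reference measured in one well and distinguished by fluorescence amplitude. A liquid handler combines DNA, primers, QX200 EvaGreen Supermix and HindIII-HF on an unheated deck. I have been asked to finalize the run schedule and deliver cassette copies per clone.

The usual schedule treats waiting time on the deck as the digest, but HindIII-HF may hardly cut in this supermix without warming. Automation does not change that. Joined cassettes would still share droplets and be undercounted.

Once I have confirmed that the sites fall between cassettes and outside both amplicons, I will have the robot dispense 22 µL test reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. I will compare 15 minutes on the deck with 15 minutes at 37 °C on a gel, flanked by uncut DNA and a conventional buffer digest. The schedule gets whichever treatment smears like that digest, most likely a heated step before the droplet generator. Failing that, we digest off the deck and dilute.

I also need unchanged blanks after heating, and matching copy numbers from a predigested clone, since a smear can hide joined repeats. The evidence here is narrow and the bias has no established size, so I cannot correct the numbers afterward.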